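When you test whether peptide priming changes the antibody response to a later protein immunization, the unrelated control peptide can itself lower that response. In mice primed intraperitoneally with peptide in incomplete Freund's adjuvant and immunized intranasally with adjuvanted protein shortly afterward, at least one unrelated peptide lowers serum IgG titers against the protein about threefold. The priming adjuvant alone does not, nor do at least some peptides from the protein itself. The usual comparison of test with control then makes a test peptide that leaves the titer unchanged appear to raise it.

Neither a homology search nor an early pilot shows that a control is inert. The drop occurs with a peptide that resembles neither the antigen nor mouse proteins. On limited evidence, it elicits no detectable T cells or antibodies three days after priming. Strong IgG against it is nevertheless present after the full regimen.

The cause is unknown. The response to the control might divert immune resources from the protein, or something particular to the peptide or its preparation might be responsible. The same design works in either case.

1. Run an adjuvant-only group alongside the test and control peptide groups, and give them all identical protein immunizations. Add a buffer-only group to measure the adjuvant's own effect.

2. Compare final log titers by ANOVA, and look at the confidence interval for each peptide group's difference from adjuvant alone.

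3. If the control group is lower, report that suppression and judge the test peptide against adjuvant alone. If the control matches adjuvant alone within a narrow interval, it is adequate for that readout and regimen. An inconclusive interval calls for more animals.

4. Measure antibodies to both peptides at the final time point. A response to the control does not show what caused the drop. Priming with a peptide from the protein raises antibodies to that peptide even when the whole-protein titer is unchanged.

T-cell cytokine responses to the protein do not drop overall, but the control raises IL-17.

The titer drop is established for one control peptide, one viral glycoprotein and one regimen in female BALB/c mice. Whether it extends to other unrelated or scrambled peptides, other adjuvants or injected protein is open. So include the adjuvant-only group in any peptide-priming experiment, and do not use threefold as a correction factor.

Claim that priming raised the titer only when the test group exceeds both the adjuvant-only and control peptide groups. Without a peptide-free group, report only that the groups differ, and repeat with one.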